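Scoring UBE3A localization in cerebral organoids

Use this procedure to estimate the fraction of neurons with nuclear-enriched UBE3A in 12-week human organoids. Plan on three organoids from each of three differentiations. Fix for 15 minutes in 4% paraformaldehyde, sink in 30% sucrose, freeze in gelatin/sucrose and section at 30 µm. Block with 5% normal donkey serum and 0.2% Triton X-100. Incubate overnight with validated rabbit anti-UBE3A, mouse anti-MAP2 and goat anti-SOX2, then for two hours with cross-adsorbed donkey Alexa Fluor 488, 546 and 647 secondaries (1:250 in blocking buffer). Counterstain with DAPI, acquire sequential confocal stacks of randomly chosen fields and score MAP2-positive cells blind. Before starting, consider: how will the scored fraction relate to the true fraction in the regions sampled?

The score compares nuclear with cytoplasmic signal in each neuron, so I am looking for something that would shift that balance in many cells. My first thought is that the secondaries could stick directly to the tissue and be read as UBE3A. To change the fraction, that binding would have to favor one compartment and rival the specific signal. Cross-adsorbed donkey antibodies at 1:250 in donkey serum are unlikely to do that, and human organoids contain no endogenous rabbit, mouse or goat immunoglobulin for them to recognize. The three primary hosts are distinct, and the donkey block is compatible with the goat primary. I would expect faint, diffuse background, with dead cells in the core sticking more but rarely qualifying as intact MAP2-positive neurons.

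Next I wonder about fixation, since 15 minutes is brief for a 12-week organoid and poorly fixed cytoplasm could lose soluble UBE3A, making nuclei look enriched. That would matter if many scored neurons lay in underfixed tissue. However, short fixation is usual for organoid cryosections, and most healthy neurons lie in the outer few hundred micrometers, which the fixative reaches first. The least well fixed region is the core, which contributes few scorable cells.

I also consider whether I could assign a neighboring progenitor's nucleus to a neuron in a crowded 30 µm section. Confocal stacks with DAPI let me follow the MAP2-positive soma around its own nucleus, and SOX2 identifies the progenitors, so this should affect only occasional cells. Sequential acquisition also keeps bright nuclear DAPI or SOX2 from contributing appreciably to the UBE3A channel.

I expect the scored fraction to be close to the true fraction of MAP2-positive neurons with nuclear-enriched UBE3A in the regions sampled, with some scatter from borderline cells and no substantial bias in either direction. I would run the procedure as written.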